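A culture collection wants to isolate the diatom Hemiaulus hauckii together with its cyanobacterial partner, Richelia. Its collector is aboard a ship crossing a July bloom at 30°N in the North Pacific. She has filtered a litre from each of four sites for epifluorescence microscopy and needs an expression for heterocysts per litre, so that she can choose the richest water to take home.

A filter tally equals true abundance times the fraction recognised. Here that fraction can approach zero even when nearly every host is occupied, because Richelia can fluoresce red like chloroplasts while optical interference from the membrane hides it.

Hosts remain countable, so filters supply H, hosts per litre. Gently crush live, netted hosts on glass and, with optics passing red emission, identify trichomes by their terminal heterocysts, whatever their colour. This supplies p, the fraction occupied, and m, heterocysts per occupied host. Each litre holds H × p occupied hosts, so rank sites by H × p × m.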